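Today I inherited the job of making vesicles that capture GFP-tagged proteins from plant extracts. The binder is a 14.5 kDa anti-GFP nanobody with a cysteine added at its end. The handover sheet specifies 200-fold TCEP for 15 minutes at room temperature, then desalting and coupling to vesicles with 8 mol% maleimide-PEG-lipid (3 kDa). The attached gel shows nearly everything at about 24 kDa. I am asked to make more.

I expected 17.5 kDa. Dividing the gain by the lipid mass, (24 − 14.5) / 3, gives about three anchors, so I shouldn't just blame odd PEG migration. TCEP may be opening the buried disulfide too.

I'll reduce for only 5 minutes, desalt immediately, and use 4 mol% maleimide-PEG-lipid plus 4 mol% methoxy-PEG-lipid. Before dialysis, I'll run both recipes, quenched, beside free nanobody. A shift toward 17.5 kDa with little uncoupled protein would justify switching. The gel can't prove the count or any harm to binding, so I'll also compare GFP capture.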